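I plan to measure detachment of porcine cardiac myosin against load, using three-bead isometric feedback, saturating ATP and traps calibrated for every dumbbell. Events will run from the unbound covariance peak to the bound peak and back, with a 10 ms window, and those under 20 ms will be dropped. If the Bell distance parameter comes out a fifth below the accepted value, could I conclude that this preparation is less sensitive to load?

A faulty force scale is the usual suspect, but calibrating each dumbbell deals with that.

I would look instead at your use of a proxy to stop the clock. When a proxy sometimes announces an ending too soon, its error rate adds to the real rate, and slow processes suffer most in proportion.

During feedback, covariance can briefly reach the unbound peak with myosin still attached. For illustration, ten false endings per second would turn rates of 90 and 18 per second, at low and high load, into 100 and 28. That alone lowers the distance parameter by about a fifth. The actual frequency isn't established, so your result could come from perfectly ordinary myosin.

Before drawing a conclusion, go back to the unfiltered candidates and reunite any pair whose gap is both under 20 ms, twice the window, and without a return of motor-bead force to baseline. Then drop the short events, remeasure forces against the baseline after final detachment, and refit with the cutoff accounted for. Report the fraction merged, and claim reduced load sensitivity only if it survives this correction at several gap limits.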